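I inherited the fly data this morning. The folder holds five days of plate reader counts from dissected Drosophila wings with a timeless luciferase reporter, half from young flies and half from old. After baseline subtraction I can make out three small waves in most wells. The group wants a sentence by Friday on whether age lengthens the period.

Three waves give me only two intervals, so a last trough displaced by two hours adds an hour to my estimate. A change of shape could do that while pulling another marker earlier, giving significant results in both directions. One test therefore won't settle this. I'll compare old with young five separate times, using a damped cosine fit, peak intervals, trough intervals, rising crossings of the mean and falling crossings. I'll list every difference and write "lengthens" if they all lean that way. If significant ones disagree, Friday's sentence will say that the direction depends on the method and remains unsettled.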